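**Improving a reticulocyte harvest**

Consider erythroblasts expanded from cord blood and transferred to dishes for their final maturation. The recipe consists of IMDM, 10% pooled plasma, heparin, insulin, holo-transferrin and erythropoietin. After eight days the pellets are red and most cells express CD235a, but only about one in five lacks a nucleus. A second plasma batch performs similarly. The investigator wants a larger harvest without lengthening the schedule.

The telling detail is that IMDM remained in place when the plasma was changed. The basal medium sets most nutrient and salt concentrations, and those of IMDM are unlike the circulation. A 10% plasma supplement does not overcome this, so screening further batches leaves the likely restriction untouched.

Prepare human plasma-like medium (HPLM) with holo-transferrin (500 µg/mL), erythropoietin (3 U/mL) and human serum (2%). No other additives are necessary. Serum serves chiefly as a cholesterol supply and can be replaced by low-density lipoprotein (10 µg/mL), sometimes at a small cost in yield. Renew the medium on days 3 and 6, and collect around day 8, when cell numbers have levelled off. The change of base can bring about twice the enucleated fraction, together with a larger population.

Cord blood cells can mature in this formulation, but the size of the advantage is less certain for them, and the responsible ingredients are unknown. Verify it by dividing at least three donations between the two bases under otherwise identical conditions. Adopt whichever produces more viable enucleated cells per erythroblast seeded.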